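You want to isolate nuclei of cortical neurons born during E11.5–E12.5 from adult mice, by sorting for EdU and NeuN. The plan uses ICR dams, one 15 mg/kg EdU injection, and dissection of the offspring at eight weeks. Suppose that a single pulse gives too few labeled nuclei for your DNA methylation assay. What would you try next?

Model answer: The evident remedy is to repeat the treatment, but the yield depends on both labeled cells per animal and animals reaching collection. Intensifying a prenatal regimen can raise the first while wiping out the second.

Injecting every four hours would do that here. For unknown reasons, stillbirth and abandonment claim nearly all pups after six doses during E11.5–E12.5, although the previous day is more forgiving. I would probably recover fewer nuclei than with one pulse.

I would therefore go only as far as survival permits, giving four doses of 15 mg/kg at six-hour intervals. This is compatible with viable litters and raises labeled subplate density at birth about fivefold. I would follow pilot litters through nursing, then measure the sorted yield per adult. Any remaining shortfall should be met by pooling more animals on that same schedule.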